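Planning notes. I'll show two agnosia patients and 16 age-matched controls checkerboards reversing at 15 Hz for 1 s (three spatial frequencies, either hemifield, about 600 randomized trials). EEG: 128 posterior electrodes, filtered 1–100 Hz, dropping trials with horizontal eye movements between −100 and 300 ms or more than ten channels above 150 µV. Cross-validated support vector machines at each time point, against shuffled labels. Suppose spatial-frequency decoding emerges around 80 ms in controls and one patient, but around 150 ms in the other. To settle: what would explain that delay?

The likeliest explanation is that this patient's earliest visual cortical response is weakened or slowed, through damage to early visual cortex or its input. Decoding at 80 ms fits the first sweep through V1 and neighbouring areas. An onset at 150 ms suggests that spatial frequency only becomes readable from later or accumulated activity. The other patient's normal onset points to a deficit beyond that first stage.

Could eye or muscle signals surviving the broad filter and lenient rejection create the difference? To carry the decoding, they would have to vary systematically with spatial frequency. Trials are randomized, so background muscle tension and drift fall equally across classes. Stimulus-driven eye movements mostly follow hemifield, come too late for the 80 ms onset, and are screened through 300 ms, while the posterior electrodes are far from the eyes. Adding an artifact at 150 ms also wouldn't remove a neural signal at 80 ms. Unrelated noise would have to be heavy enough to bury a large evoked response across roughly 200 trials per class, which would be obvious in the recording. Preprocessing stays as planned.

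Onset marks when information becomes detectable, so the 70 ms gap is not necessarily a conduction delay. A smaller early response also crosses threshold later. I'll report the patient's onset against the 16 individual control onsets, and use the evoked waveforms to describe whether the early component is reduced or shifted.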